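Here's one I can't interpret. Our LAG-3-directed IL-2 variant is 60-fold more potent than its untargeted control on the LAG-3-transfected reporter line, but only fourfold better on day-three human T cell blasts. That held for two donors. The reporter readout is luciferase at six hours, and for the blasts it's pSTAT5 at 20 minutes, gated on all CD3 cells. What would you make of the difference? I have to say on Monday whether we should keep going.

I'd keep going for now. Fourfold probably understates the targeting, because your CD3 gate mixes LAG-3-positive and negative cells, and even the positives usually carry far less than a transfectant. Day-three blasts are also rich in CD25, so if your variant still binds it, the control is already captured efficiently. Timing could contribute too, since binding at low concentrations may be incomplete at 20 minutes.

If LAG-3 was in your panel, regate the existing files. Otherwise, wash the blasts, rest them overnight without IL-2, and repeat the titration at 20 and 60 minutes. Compare LAG-3-high, low and negative cells within CD4 and CD8 gates, at similar CD25 levels. Use a noncompeting LAG-3 clone, and check that expression survives the rest and staining survives methanol. Include a preblock with excess parent antibody, which should erase the advantage.

A large, blockable shift in LAG-3-high cells would support continuing. If those also give only fourfold, look at the absolute EC50s. A control that remains very potent suggests the IL-2 needs further attenuation, while two weak curves point toward antibody affinity or geometry. Before redesigning, check by flow whether the untargeted control still binds the blasts well. If so, a variant with weaker cell binding may gain more from the antibody.

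On Monday, I'd say the advantage appears in both donors, 60-fold is probably optimistic, and one experiment should guide the decision. If you can, compare LAG-3 density with tumor-infiltrating T cells to see which model is more relevant.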